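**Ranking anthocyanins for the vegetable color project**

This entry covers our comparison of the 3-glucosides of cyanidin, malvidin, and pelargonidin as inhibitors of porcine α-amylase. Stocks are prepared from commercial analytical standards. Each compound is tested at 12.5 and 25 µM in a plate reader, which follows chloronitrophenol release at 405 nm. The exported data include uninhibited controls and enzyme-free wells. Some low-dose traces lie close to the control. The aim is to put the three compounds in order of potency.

Use the ordinary absorbance analysis. Hidden inhibition is a concern with black carrot extracts and their HPLC isolates, which can inflate apparent product release in a way that blanks miss. Null results from those materials need a non-optical check. These stocks are commercial monoglucosides used at low concentrations, for which absorbance is a reasonable basis for ranking.

1. Hold each pigment at assay pH for an hour before starting. Anthocyanins change form and color after a pH shift, and this lets the background settle.
2. Keep the planned concentrations. Above about 50 µM, the pigment's own absorbance overwhelms the signal.
3. Run replicate samples and controls with the same enzyme, substrate, solvent content, pH, and temperature, because each can affect the rate. Include acarbose to show that the plate can detect inhibition.
4. Start the reactions with enzyme and fit the early, linear part of each trace. Later readings can flatten as substrate runs down.
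5. Subtract the slope of the matching enzyme-free well. This removes pigment drift and spontaneous substrate breakdown.
6. Calculate percent inhibition as 100 × (1 − corrected sample slope/corrected control slope), with a confidence interval from independent repeats. Expect only about 10–25% from a cyanidin glycoside at 25 µM, so traces near the control at half that dose are unsurprising.
7. Rank the compounds at the same concentration, and leave the order unresolved where differences fall within the uncertainty. Report a null as no detectable inhibition at that dose. Do not infer a mechanism, since that requires varying substrate as well as inhibitor.
8. Confirm the order with fresh stocks of verified concentration, keeping cyanidin-3-glucoside as the reference. Anthocyanin results are not uniform across laboratories, so check that the ranking holds under your conditions and state those conditions with it.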